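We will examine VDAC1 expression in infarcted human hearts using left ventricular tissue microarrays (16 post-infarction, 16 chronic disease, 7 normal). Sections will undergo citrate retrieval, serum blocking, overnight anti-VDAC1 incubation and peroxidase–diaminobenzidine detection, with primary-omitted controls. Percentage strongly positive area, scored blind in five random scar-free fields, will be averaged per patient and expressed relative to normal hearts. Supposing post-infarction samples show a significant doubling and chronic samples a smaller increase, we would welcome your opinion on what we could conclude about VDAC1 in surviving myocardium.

The measurement is the fraction of scar-free myocardium that stains above a threshold. Excluding scar prevents collagen from diluting the signal, and averaging per patient makes the heart the unit of comparison.

Because VDAC1 is mitochondrial, more staining could reflect more mitochondria rather than more VDAC1 in each. Mitochondria already occupy roughly a quarter to a third of myocyte volume, so a doubling of their density is implausible, and ischaemic or failing myocardium generally has unchanged or reduced mitochondrial content. A smaller increase or local clustering could contribute to a thresholded score, but it is not the likeliest explanation. Even then, the tissue would contain more VDAC1 in the stained regions. Normalisation matters chiefly for the narrower claim that VDAC1 is selectively increased per mitochondrion.

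The threshold also affects the meaning of the effect size. If many normal myocytes lie just below the cut-off, a modest rise in antigen can double the strongly positive area. This leaves the direction intact but prevents conversion of the score into a fold change in protein.

Lipofuscin and residual peroxidase activity could add brown signal in older or injured hearts. To explain a doubling, however, they would have to cover about as much area as the strong staining in normal tissue, which would be obvious in the primary-omitted controls.

The supported conclusion is that VDAC1 immunoreactivity is increased in surviving post-infarction myocardium, with about twice the strongly positive area of normal hearts, most likely reflecting more VDAC1 protein. Chronic disease shows a smaller rise, although its differences from the other two groups need their own statistical support. The result does not establish twice as much protein or a causal role in injury. A claim of selective upregulation would need a second mitochondrial marker, such as TOM20 or citrate synthase, on adjacent sections.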